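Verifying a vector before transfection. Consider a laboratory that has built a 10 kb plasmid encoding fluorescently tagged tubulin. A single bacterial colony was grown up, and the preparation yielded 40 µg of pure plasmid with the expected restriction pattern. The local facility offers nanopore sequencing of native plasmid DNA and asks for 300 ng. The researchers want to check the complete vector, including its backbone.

The right course is to submit an aliquot for direct sequencing. Assemble the reads, close the circle and align the consensus with the intended map. Inspect read lengths and coverage for deletions or mixed species, and check doubtful calls, especially in homopolymers or at methylation sites, by Sanger sequencing.

More care is needed when a plasmid is so scarce, or so diluted by cellular DNA, that it must first be amplified by PCR. Back-to-back primers then substitute their own sequence for about 50 bases of the template. In that setting, one can use PrimeSTAR GXL with two primers facing each other across about 130 bp. Besides the small fragment, the reaction makes a product running around the whole circle, in which each binding site also appears internally.

This laboratory, however, holds over a hundred times the DNA required, and the facility reads the native molecules. No PCR primer replaces any part of the vector, so there is no hidden interval to recover. Amplification would only add labor and an opportunity for polymerase errors.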